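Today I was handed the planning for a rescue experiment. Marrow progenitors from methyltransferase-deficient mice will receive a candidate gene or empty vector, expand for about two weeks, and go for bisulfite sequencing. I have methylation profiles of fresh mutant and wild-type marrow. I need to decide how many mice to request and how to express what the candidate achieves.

These data come from cells that have spent a fortnight in cytokines, so each reading reflects both the construct and the culture. Progenitors make a lot of DNMT3A, and culture seems to keep it high. That is probably why mutants retaining the enzyme, even R878H heterozygotes, partly remethylate on empty vector, while Dnmt3a nulls stay near their starting point. If I used fresh marrow as my baseline, I could claim the culture's work for my candidate.

So I will check the genotype first, then fix my regions from the fresh profiles, with means M for mutant and W for wild type. My control should land at C = M + f(W − M), where f is the fraction recovered unaided. The evidence is slim, so I want a full-duration pilot. Failing that, I will guess 0.5 wherever DNMT3A remains functional.

That halves my largest likely effect and roughly quadruples my mouse request. Once the real control is measured, I will report (treated − C)/(W − C).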